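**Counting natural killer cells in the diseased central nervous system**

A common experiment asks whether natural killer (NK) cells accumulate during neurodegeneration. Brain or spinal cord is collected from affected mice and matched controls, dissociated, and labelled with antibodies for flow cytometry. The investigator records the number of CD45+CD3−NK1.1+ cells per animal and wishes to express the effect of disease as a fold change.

This comparison assumes that NK1.1 marks the same cell types in both groups. In symptomatic SOD1-G93A spinal cord, however, it can also appear on microglia and CD45-high F4/80+ myeloid cells. Microglia upregulate the corresponding gene, Klrb1c, which suggests that the antibody is binding its proper target. Staining controls and replication therefore cannot settle lineage. Because the error grows with disease, it could account for an entire apparent increase, with no gain in NK cells or other innate lymphoid cells.

The remedy is to establish lineage first.

1. Label viability, CD45, CD3, NK1.1, CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a.
2. Partition live cells into microglia (CD45-intermediate, CX3CR1+), macrophages (CD45-high, CX3CR1+) and possible lymphocytes (CD45-high, CX3CR1−).
3. Use F4/80 to find myeloid cells in both CD45-high fractions. Blanket CD11b exclusion would remove mature NK cells.
4. Set a separate NK1.1 background threshold for each compartment.
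5. Define NK cells as nonmyeloid CD3−NK1.1+NKp46+CD49b+ events. Distinguish type 1 innate lymphoid cells with CD49a, and list CD3+NK1.1+ presumptive NKT cells apart.
6. For each compartment, calculate N = total cells × NK1.1-positive fraction. Its share of the increase is (N in disease − N in controls) divided by the sum of these differences across compartments.
7. Display the original population on a CD45 versus CX3CR1 plot. Verify NK accumulation in sections with NKp46 or an Ncr1 reporter, using spleen as the positive control.

Where lineage markers are unavailable, the fold change should be reported for “CD45+CD3−NK1.1+ cells”, with a statement that these may include microglia, macrophages and other innate lymphoid cells.

The supporting evidence is confined to small groups in one model, and reports differ. Investigators should test their own system, including Klrb1c measurement in sorted myeloid cells. Meningeal or NKp46-low NK cells may be overlooked, and the finding should not be extended to blood or human markers.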